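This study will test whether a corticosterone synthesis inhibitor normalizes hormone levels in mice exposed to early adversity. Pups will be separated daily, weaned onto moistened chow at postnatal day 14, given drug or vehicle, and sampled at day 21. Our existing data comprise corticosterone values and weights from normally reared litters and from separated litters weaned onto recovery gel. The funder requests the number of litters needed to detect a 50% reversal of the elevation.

The existing elevation was obtained on gel, whereas the drug will be tested on chow. Incomplete recovery gels can lower weight and raise corticosterone, possibly through malnutrition, while chow leaves both near control values. There may be no elevation to reverse, so discounting the old effect is insufficient.

Because evidence on diet is limited, we will first compare normally reared controls with separated pups on each diet, using several litters each. Humane endpoints will cover failure to grow, and rescue chow will count as a treatment change. We will plot corticosterone against weight within diet and sex, treating a rise confined to underweight pups as suggestive of a nutritional contribution.

Litters per arm will be approximately 16 × (SD/difference)², for 80% power at two-sided α = 0.05. SD is the standard deviation of litter means, and the difference is half the pilot elevation on the chosen diet.

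If chow gives almost no elevation, we will either pilot stress reactivity as the outcome or use gel and report combined separation and nutritional stress.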